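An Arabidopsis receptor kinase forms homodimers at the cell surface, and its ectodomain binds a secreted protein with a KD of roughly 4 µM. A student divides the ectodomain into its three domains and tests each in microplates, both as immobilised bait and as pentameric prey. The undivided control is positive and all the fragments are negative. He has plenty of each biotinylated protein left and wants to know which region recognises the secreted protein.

**Normally only plate hits are confirmed by surface plasmon resonance (SPR). Why could that rule fail him?**

It could discard the right domain. A fragment of a homodimer may be negative in both plate orientations yet bind with about intact affinity on a chip. Renewed pairing and the absence of washes are possible, unproven explanations.

**What should he do before making new constructs?**

He should run all three negatives by SPR. He captures about 150 response units of tag-only reference on streptavidin, plus molar equivalents of each domain and the ectodomain. He injects freshly gel-filtered monomeric partner at concentrations C from 0.4 to 40 µM, at 20 µl/min, and fits reference-subtracted plateaus to R = Rmax × C / (KD + C).

**What may he conclude?**

Specific, saturable binding with near-intact KD, reproduced with fresh protein, identifies the main binding domain without proving dimerisation unnecessary. Success is uncertain, since the supporting evidence covers one receptor. If nothing binds even at higher density, he should check folding and oligomeric state, then try adjacent pairs and forced dimers.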